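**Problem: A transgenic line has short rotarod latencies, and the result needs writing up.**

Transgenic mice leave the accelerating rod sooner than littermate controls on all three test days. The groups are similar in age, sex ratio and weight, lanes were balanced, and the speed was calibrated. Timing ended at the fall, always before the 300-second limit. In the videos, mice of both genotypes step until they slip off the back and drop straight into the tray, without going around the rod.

**Check.** Fall latency becomes ambiguous when mice cling to the rod and ride through full turns. It then includes a period of hanging on, and a group that releases sooner can be mistaken for one that walks badly. Such data need the first turn, the fall and the turn count recorded together.

Here the videos show that neither genotype rides the rod. Walking ends at the fall, so there is no later phase to separate and no reason to rescore.

**Action.** Use the latencies as recorded. Fit the usual repeated-measures or mixed model with genotype, sex and trial, keeping the mouse as the experimental unit. Plot the group means across trials and give the genotype difference with its confidence interval. Assess learning from the improvement over trials, because a line can start lower and still improve at the normal rate.

**Reporting.** State that the transgenic mice had a shorter latency to fall, consistent with impaired motor coordination. In the methods, give the rod diameter, ramp and cutoff, and note that no passive rotations were seen.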